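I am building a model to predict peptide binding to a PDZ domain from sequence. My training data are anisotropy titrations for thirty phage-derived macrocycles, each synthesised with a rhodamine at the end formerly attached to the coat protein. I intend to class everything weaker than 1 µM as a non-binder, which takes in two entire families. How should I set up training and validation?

Measure the peptides unlabelled by surface plasmon resonance before assigning classes, starting with those two families. A dye can push a nanomolar binder past your cutoff even at the end that accommodated coat protein. Your model could therefore learn which sequences tolerate rhodamine, and validation on the same conjugates would never reveal it. How common this is remains uncertain. Moving the dye to the opposite end offers another check, but train on unlabelled affinities, and mark weak conjugates as unresolved until you have them.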